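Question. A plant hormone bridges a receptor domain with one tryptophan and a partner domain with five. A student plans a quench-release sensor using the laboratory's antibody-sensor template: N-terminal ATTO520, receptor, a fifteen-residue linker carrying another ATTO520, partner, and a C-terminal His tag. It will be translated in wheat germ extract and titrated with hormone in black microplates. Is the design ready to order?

Model answer. The template fixes the dye's neighbours without regard to how this particular protein moves. Quenching by contact depends on what lies within reach, and it becomes a signal only when binding interrupts it. A layout borrowed from another protein may supply too little of the reversible kind and too much of the permanent kind.

In this design, the terminal dye adjoins the domain with just one tryptophan. The linker dye could also quench its twin in both the free and bound states, which may be why such a dye weakens rapamycin sensors. Both choices are likely to shrink the response, and the student might abandon a usable domain pair. The evidence comes from only one other pair, however, so this is a suspicion to test.

The order should be revised to start with one N-terminal dye and the tryptophan-rich partner directly after it. Use about eight flexible residues between the labelled tag and the partner, leave the fifteen-residue linker unlabelled, and place the receptor last, before the His tag. If a structure exists, check that the partner's tryptophans are accessible. If resources allow, also make the singly labelled reverse order, and keep whichever gives more fold brightening at saturating hormone.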